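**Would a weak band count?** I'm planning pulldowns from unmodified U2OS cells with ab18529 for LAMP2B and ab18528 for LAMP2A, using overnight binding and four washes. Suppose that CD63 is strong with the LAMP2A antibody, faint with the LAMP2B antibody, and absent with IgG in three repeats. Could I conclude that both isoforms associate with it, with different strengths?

**Best answer:** Not yet. You would have a small signal from one target beside a large signal from its close relative. Any spillover between related targets produces that pattern, because some of the strong source gets counted as the weak one. Here, LAMP2A on the "LAMP2B" beads could supply all of the faint CD63, giving LAMP2B a partner it may not have. IgG captures neither isoform, so it can't test this.

In fact, ab18529 can recover substantial LAMP2A, probably through cross-reactivity, though the evidence is limited to one cell line. Probe that eluate with ab18528, since a pan-LAMP2 blot can't separate the isoforms. Divide CD63 by LAMP2A signal in each pulldown, using unsaturated bands. Similar ratios would roughly suggest that LAMP2A explains it. Then repeat in LAMP2A-knockout cells that retain LAMP2B and CD63, and withhold the assignment unless the band survives.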